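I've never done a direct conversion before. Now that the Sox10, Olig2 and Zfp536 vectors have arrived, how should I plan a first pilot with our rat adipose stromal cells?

Keep it small, and aim to learn whether you can deliver all three factors and get branched cells positive for myelin-associated glycoprotein (MAG). MAG appears unusually early in this conversion, whereas the usual marker, O4, can be induced by Sox10 alone in flat, unconverted cells. Assuming these are doxycycline-inducible lentiviruses, you will also need rtTA.

First, titrate virus on passage 2 to 4 cells, trying MOIs of 1, 5 and 10 overnight with 4 to 8 µg/ml polybrene. After three days of doxycycline, stain for Sox10 and Olig2, check Zfp536 by qPCR, and choose the lowest dose giving plenty of double-positive nuclei.

Then seed about 10,000 cells per cm² on poly-D-lysine and laminin in 24-well plates. Compare all three factors, Sox10 alone, dose-matched empty vector and untransduced cells, in triplicate for each time point. Two days after transduction, switch to serum-free DMEM/F12 with N2, B27, 10 to 20 ng/ml each of EGF, PDGF-AA and FGF2, and 1 to 2 µg/ml doxycycline. Feed every two days.

Score whole wells at weeks four and six, keeping a spare plate, because the first sparse colonies take three to four weeks. Count MAG-positive cells with small bodies and branched processes, checking that your controls have few or none. Stain O4 in sister wells without detergent, which disrupts it, and include primary rat oligodendrocytes as a positive control. Don't rely on CNPase, O1, MBP or MOG, which these stromal cells can already express.

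Once branched cells appear, replace the growth factors with 30 to 40 ng/ml T3 for a week and look for MBP-rich membrane sheets. If none appear despite good expression, try a younger donor, with embryonic fibroblasts alongside.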